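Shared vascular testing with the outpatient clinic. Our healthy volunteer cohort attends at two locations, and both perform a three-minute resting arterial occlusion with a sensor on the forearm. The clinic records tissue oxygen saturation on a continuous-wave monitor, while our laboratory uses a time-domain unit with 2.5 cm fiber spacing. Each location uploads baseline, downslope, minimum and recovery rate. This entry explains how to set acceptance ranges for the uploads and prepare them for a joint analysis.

1. Give each instrument its own expected slope. This matters most, because a clinical continuous-wave monitor can fall two to three times as fast as a time-domain unit despite a similar baseline. For our unit, on brachioradialis under about 4 mm of fat, start with 70% and about 4 points per minute. Many normal traces will lie outside the typical 3 to 5. Use the clinic's own recordings for its range. Do not substitute oxygen-consumption estimates or assume that deeper sensing means faster desaturation, since sampled volume and processing shape the reading.

2. Calculate the expected minimum as baseline minus rate times minutes. Ours is roughly 58% if the slope stays constant, so a rule demanding much lower values would reject good tests. Recovery should run near 1 point per second before overshooting.

3. Release by the clock, and pilot any shared saturation cutoff. A 40% target would require more than seven minutes on our unit.

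4. Use the brachioradialis at both locations and log fat thickness, because the tissue under the probe affects the rate. Fit the first minute for desaturation, and fit from release to the baseline crossing for recovery. Revise the ranges using local pilot traces.

5. Document loss of the finger pulse or flow signal. This establishes occlusion, which slope alone cannot do.

6. Record some volunteers on both devices before merging data. Plot the paired differences against the paired means through every phase, since a small average bias can mask large saturation-dependent gaps. If those appear, analyze the devices separately, because a fixed offset will not help. Inspect for clipping as well, since limits such as 15–95% can distort minima and overshoot areas.

7. Treat these starting figures as provisional. Support is limited to young adults and very few devices, and it establishes neither superior accuracy nor a rule for all continuous-wave monitors. Build new ranges for exercise, other body sites, wider spacing or layered models.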